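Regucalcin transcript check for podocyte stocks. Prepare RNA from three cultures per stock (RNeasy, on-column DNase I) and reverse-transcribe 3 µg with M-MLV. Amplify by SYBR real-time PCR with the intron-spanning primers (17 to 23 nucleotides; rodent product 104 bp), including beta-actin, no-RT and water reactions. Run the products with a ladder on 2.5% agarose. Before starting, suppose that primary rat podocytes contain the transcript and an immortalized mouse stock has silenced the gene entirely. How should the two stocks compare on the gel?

A fully silenced gene supplies no transcript for reverse transcription, so the question is whether anything else could give the mouse stock a band near 104 bp.

Genomic DNA is one candidate, because silencing leaves the gene in place. However, DNase I removes most of it, and intron-spanning primers would give a larger product or none from the remainder. An intronless contaminant would also appear in the no-RT reaction.

Primer-dimer is more likely, since it forms readily without a target and generates SYBR fluorescence. Two primers of 17 to 23 nucleotides would usually give a dimer of roughly 30 to 45 bp. It would need to be more than twice that length to mimic the product, and 2.5% agarose separates these sizes easily. A late amplification curve therefore need not confuse the gel reading.

All three rat cultures should show the 104 bp regucalcin band, and all three mouse cultures should lack it. Both stocks should show beta-actin, confirming usable cDNA, while the no-RT and water lanes should lack the specific product. Any faint, diffuse band below about 50 bp is consistent with primer-dimer and does not indicate residual expression.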